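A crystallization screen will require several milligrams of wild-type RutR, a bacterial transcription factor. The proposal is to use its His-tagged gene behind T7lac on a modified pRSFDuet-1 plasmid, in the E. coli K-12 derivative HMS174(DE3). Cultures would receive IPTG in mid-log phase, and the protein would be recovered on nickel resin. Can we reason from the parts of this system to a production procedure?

Protein yield begins with transcription, and a T7lac promoter is built for T7 RNA polymerase. Where that enzyme is missing, prediction from the map can fail: strain U65 lacks it, yet makes IPTG-adjustable, above-native RutR from a modified pRSFDuet-1. Such hosts merit an immunoblot before anyone subclones.

Here, however, the DE3 prophage encodes the polymerase. IPTG induces that enzyme and releases the plasmid's lac operator, so the gene is transcribed by the intended route. This is the standard arrangement for purification. Grow the culture, induce, and purify on nickel as proposed.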